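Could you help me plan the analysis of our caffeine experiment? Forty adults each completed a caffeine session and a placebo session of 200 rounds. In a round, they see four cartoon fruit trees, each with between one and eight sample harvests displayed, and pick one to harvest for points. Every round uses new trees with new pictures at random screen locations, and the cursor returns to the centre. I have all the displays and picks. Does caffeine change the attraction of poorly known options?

These data arise one self-contained decision at a time: a person reads the samples, judges each tree's value and uncertainty, and picks. An ordinary softmax model with an uncertainty bonus suits that process.

More is needed when the same options persist and people's own choices determine what they know. Recently chosen options are then both habitual and well known, so a drug effect on lingering repetition can conceal one on uncertainty seeking. That calls for a decaying trace of past choices. Your trees never return, their locations are random, and you set the number of samples. Habit cannot line up with uncertainty, so you can proceed as usual.

1. Compute each tree's posterior mean and variance. For n Gaussian samples with average x and noise variance s², and a prior with mean m and variance v, use σ² = 1/(1/v + n/s²) and μ = σ²(m/v + nx/s²).

2. Model the pick as P(i) ∝ exp[β(μ_i + φσ_i)], where β measures choice consistency and φ measures attraction to uncertainty.

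3. Give each person a placebo value and a caffeine shift for log β and for φ, drawn from group distributions. Include session order.

4. Simulate choices on your actual displays and refit them. Check that known shifts are recovered, and that changing only β does not produce an apparent change in φ.

5. Check convergence, then compare predicted and observed rates of picking sparsely sampled trees in each session, at similar expected harvests.

6. Report the group shift in φ with its 95% interval, together with the shift in β.

A positive shift in φ means that caffeine makes poorly known trees more attractive. Describe this as a preference for uncertainty, since nothing learned from a harvest can be used on that tree again.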